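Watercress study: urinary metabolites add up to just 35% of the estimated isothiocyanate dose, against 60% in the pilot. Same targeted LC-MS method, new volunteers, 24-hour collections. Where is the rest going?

My first suspicion is that much of it never became isothiocyanate. Yield varies with the watercress batch, chewing and any heating, so an estimated dose can easily be too high. Measure gluconasturtiin and the phenethyl isothiocyanate released from retained samples of both batches, if available.

Next, check individual recoveries. A uniform drop suggests dose or sample handling, while a few low values suggest missed urine or poor chewing. Check volumes and creatinine, and ask about early voids, which carry the most.

The conjugates also degrade in warm or alkaline urine, so test a spiked sample under your collection conditions and rerun some pilot aliquots. GST genotype is a less likely explanation.

Next time, serve one assayed batch, freshly blended, and collect chilled urine in intervals to 48 hours, acidifying aliquots before freezing.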